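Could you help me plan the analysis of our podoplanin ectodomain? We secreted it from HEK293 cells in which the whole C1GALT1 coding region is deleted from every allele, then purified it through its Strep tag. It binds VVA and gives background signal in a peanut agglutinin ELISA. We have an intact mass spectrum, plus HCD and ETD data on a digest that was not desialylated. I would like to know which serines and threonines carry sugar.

The usual approach is to search for Tn, a single GalNAc, and its flaw is that any peptide carrying core 1 goes unassigned. That matters in COSMC knockouts, which lose a chaperone but keep the synthase gene. They can retain minor core 1 even when peanut agglutinin detects nothing, so they need Hex1HexNAc1 (+365.1322 Da) in the search. Findings on that vary between labs, and you should check the spectra if you ever use such a line.

Your cells lack C1GALT1 itself. There is no synthase left to fold, with or without a chaperone, so go ahead with the ordinary Tn search.

1. Use the data from the Strep-purified material. The tag recovers the protein without selecting for a glycan, so no further enrichment is needed.

2. Set HexNAc (+203.0794 Da) as a variable modification on serine and threonine. Raise the limit per peptide until every candidate site can be filled, since podoplanin has closely spaced sites.

3. Inspect the HCD scans for m/z 274.092 and 292.103. Tn can be sialylated without core 1 synthase, so if either ion appears, add sialyl-Tn (+494.1748 Da).

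4. Identify the peptides and count their sugars from the precursor masses and HCD spectra. Then place each sugar using the ETD fragments. Where the fragments do not separate neighboring residues, list the site as ambiguous.

5. Verify the product against the intact spectrum, as you would for any new preparation. Expect a ladder spaced by about 203 Da, with steps of about 291 Da if it is sialylated. Confirm that neither this spectrum nor the peptide data contain unexplained hexose increments.

6. Report the localized positions as your Tn site map. Describe any occupancy figures as estimates, because differently glycosylated peptides ionize with different efficiencies.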